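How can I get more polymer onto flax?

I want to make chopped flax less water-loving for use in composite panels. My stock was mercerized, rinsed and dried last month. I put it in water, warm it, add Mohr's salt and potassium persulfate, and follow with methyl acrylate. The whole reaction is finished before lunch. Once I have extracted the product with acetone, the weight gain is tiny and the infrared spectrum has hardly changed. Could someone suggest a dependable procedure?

Start the day before, and let the flax swell in water. Mercerized cellulose can be almost unreactive after drying, probably because its pores close over the grafting sites. Swelling can make the difference between almost no gain and nearly doubling the mass. Most people reach for nitrogen at this point, but this initiator can work well in air under a condenser, and purging will not open a fiber.

1. Weigh 0.5 g of dry flax and stir it slowly in 100 mL of water for 24 hours at room temperature.
2. Leave it in that water, fit a condenser, and work in a fume hood. An open beaker loses monomer and may not tolerate air as well.
3. Warm to 40 °C, add equal molar amounts of Mohr's salt and persulfate, and stir for 10–15 minutes. A few millimolar each is a first guess that you will need to adjust.
4. Slowly add distilled methyl acrylate to 0.24 mol/L, then keep the flask at 55–65 °C for two hours.
5. Wash with water, Soxhlet-extract with acetone for 72 hours to remove loose polymer, and dry. Make sure a second extraction takes off nothing more.
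6. Calculate percent grafting as 100 × (extracted dry mass − starting dry mass) / starting dry mass.
7. Look for growth of the ester band near 1735 cm⁻¹ against your mercerized flax, because hemicellulose absorbs there too.

These conditions rest on limited evidence from citrus peel cellulose, so begin with replicate soaked and unsoaked portions of flax. Lengthen the soak until grafting stops rising.

If the gain remains small, check for a cool flask, too little persulfate or a shortened reaction, since each can cost most of the yield. Keep the water-to-fiber ratio fixed, and do not assume that less iron will help. Try nitrogen only after those checks.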